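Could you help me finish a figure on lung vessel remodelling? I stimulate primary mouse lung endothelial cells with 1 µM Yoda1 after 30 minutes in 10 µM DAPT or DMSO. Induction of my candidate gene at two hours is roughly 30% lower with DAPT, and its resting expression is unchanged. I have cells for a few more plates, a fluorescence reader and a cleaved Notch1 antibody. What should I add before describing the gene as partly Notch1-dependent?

Writing that now could credit Notch1 with the effect of a weaker stimulus. DAPT can lower Yoda1-evoked calcium entry by nearly a third, and unchanged resting expression does not exclude this. The evidence is limited and comes from human cells without pre-incubation, so you need to establish the size in your cultures. The second and third steps below matter most.

1. Cross DMSO and Yoda1 with DMSO, DAPT and the ADAM10 inhibitor GI254023X at 5 µM. Collect protein at 30 minutes and RNA at two hours, including Hes1, Hey1 and Dll4 as positive controls. Normalise everything to the shared DMSO group, since inhibitors can push basal cleaved Notch1 near background.

2. Measure calcium in sister wells. Load 2 µM fura-2-AM for one hour and wash for 30 minutes, reproducing your inhibitor pre-incubation. Record 60 seconds of baseline, then add 1 µM Yoda1 with the inhibitor still present. Integrate the baseline-subtracted 340/380 ratio over one fixed window that includes the sustained response, and subtract each matching control without Yoda1. Calculate the loss as 1 − (area with inhibitor / area with DMSO).

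3. Let GI254023X guide the interpretation. It should suppress cleavage without detectably changing calcium, but confirm both. If it also lowers your gene's induction, pathway dependence is supported. If only DAPT does, suspect reduced entry.

4. Knock down Notch1 and repeat the expression and calcium measurements alongside a non-targeting control. Both proteases have other substrates, so this is what allows you to name the receptor.

5. If DAPT lowers calcium, avoid subtracting one percentage from the other, because transcription may respond nonlinearly. You could instead reduce Yoda1 until its calcium response matches the DAPT wells and compare induction. That control is reasonable but unvalidated.

Use your proposed wording if the interventions that spare calcium also reduce induction. Until then, report the DAPT effect and give diminished calcium entry as a possible explanation.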